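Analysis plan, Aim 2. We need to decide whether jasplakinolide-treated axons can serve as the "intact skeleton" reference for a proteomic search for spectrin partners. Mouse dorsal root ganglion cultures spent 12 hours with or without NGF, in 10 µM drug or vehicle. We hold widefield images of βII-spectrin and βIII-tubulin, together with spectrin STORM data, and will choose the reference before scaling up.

These images arise from two separable changes. Withdrawal disorders spectrin without reducing coverage, whereas this dose preserves periodicity in most regions but empties some stretches. Regular spacing alone therefore cannot qualify the reference.

We will select distal axons by tubulin, since limited evidence suggests that healthy proximal axons are poorly periodic. For each group, we will report autocorrelation amplitude (190 nm peak minus 95 nm trough) and, separately, the spectrin-positive fraction of tubulin centerline length. If the drug lowers that fraction with NGF present, we will use NGF-fed vehicle cultures as the reference.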